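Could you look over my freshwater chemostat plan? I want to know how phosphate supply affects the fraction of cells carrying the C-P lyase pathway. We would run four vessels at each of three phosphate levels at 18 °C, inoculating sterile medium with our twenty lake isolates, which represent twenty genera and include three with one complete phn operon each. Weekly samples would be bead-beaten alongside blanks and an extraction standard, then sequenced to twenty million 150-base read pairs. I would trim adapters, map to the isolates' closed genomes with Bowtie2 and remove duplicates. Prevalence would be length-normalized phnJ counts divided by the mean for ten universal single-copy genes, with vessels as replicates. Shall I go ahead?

Your defined community makes this measurement unusually easy to interpret, because nearly every read has a known source. A phnJ read could map to the wrong carrier, but it would still count towards the same total, and with all twenty closed genomes in the reference there is little risk of losing divergent copies or recruiting unrelated sequence. Each carrier has one operon, so dividing by single-copy gene coverage summed across the isolates gives the fraction of genomes carrying the pathway. Chromosome replication can shift that somewhat from the fraction of cells, though at a common dilution rate I would expect the effect to be small beside a substantial change in composition.

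Further upstream, cells that resist lysis would leave their DNA in the discarded debris. Bead-beating limits that loss, your standard should reveal poor extractions, and the blanks cover DNA introduced along the way. Some isolates may also settle on the vessel walls and reseed the liquid. I cannot predict how much, but the samples would still describe the suspended community, and four vessels per level should expose erratic colonization. Dead cells and free DNA wash out with the medium, so they are unlikely to preserve a lasting signal from displaced strains.

Depth looks ample. Twenty million pairs give about six gigabases, or roughly 1,200-fold combined coverage for five-megabase genomes, so carriers at one percent would still yield a few dozen phnJ fragments. Duplicate removal could discard real fragments from a dominant strain, but both ends must coincide, which should be uncommon at this coverage.

Yes, go ahead as planned. The vessel is the right unit of replication, and the design should show how phosphate supply changes the combined share of your three carriers in this community.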